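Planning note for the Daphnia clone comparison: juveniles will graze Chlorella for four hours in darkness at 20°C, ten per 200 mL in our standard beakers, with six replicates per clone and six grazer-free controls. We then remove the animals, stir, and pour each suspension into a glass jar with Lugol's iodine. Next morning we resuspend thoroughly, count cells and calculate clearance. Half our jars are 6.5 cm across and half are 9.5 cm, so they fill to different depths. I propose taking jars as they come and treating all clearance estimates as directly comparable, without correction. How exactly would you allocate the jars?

Where could vessel shape affect a clearance estimate? It matters during grazing, when depth influences how algae settle and where the animals feed. Does it vary at that stage here? No. All grazing happens in the same standard beakers. The jars only come in after the animals are gone and as the algae are fixed.

How different are the fills? I get about 6 cm for 200 mL in the narrow jars and about 2.8 cm in the wide ones. Cells will reach the bottom sooner in the wide jars. Would that alter the count? It would if I sampled the standing liquid or counted a patch of the jar floor. But the samples are thoroughly resuspended first. That restores the same cells to the same volume, whatever the depth.

Could cells stay on the glass? The wide jars have about twice the floor area, though less wetted wall. Chlorella is small and tough, and I expect little loss after one night and proper mixing. Could iodine escape faster from a wider surface? In closed jars with a normal dose, overnight loss should be too small to spoil fixation. Does shrinkage in Lugol's matter? It would affect biovolume, but this calculation uses cell numbers.

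Is there any route left to a false clone difference? Jar type might line up unevenly with clone by chance. That only matters if the jar changes the measured concentration, and I see no convincing way for it to do so. Variation among animals and ordinary counting error should be much larger.

I am confident the proposal is sound. Take the jars as they come, for grazed samples and controls alike, and compare the clearance estimates directly without correction.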